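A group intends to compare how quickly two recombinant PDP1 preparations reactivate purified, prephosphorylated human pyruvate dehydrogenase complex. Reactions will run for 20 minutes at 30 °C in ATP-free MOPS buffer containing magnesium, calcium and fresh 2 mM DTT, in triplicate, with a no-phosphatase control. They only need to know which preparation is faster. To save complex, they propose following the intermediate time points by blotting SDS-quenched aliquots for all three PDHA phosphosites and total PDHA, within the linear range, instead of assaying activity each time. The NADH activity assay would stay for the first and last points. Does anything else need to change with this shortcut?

SDS stops the phosphatase, but it also dismantles the complex, so the blot reports phosphate on PDHA chains rather than active enzyme. Since phosphorylation at any one of the three sites can inactivate E1, losing a single epitope could overstate reactivation. Following all three covers this, because a preparation that clears one site quickly and leaves another occupied would be visible. Phosphate loss need not be proportional to recovered activity, but a ranking on the same substrate does not require that.

DTT does more than protect the proteins, since it can also reduce the lipoyl groups on E2, which stimulates any kinase that copurified with the complex. Without ATP, however, that kinase cannot put phosphate back. Calcium helps PDP1 dock on E2 and magnesium supports catalysis, and MOPS neither binds them appreciably nor precipitates them. Both metals carry into the quenched aliquots, where they cannot sustain a denatured phosphatase.

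Twenty minutes at 30 °C could cost the complex some activity or let a contaminating phosphatase act, and the no-phosphatase control would show either. The recombinant preparations could also bring in a protease, making lost protein look like lost phosphate. Total PDHA would reveal substantial degradation of that subunit, while the final NADH assay tests whether the dephosphorylated complex actually works. Differences in antibody affinity do not affect the comparison, because each site is compared with itself within the linear range.

The blots supply the relative speeds, and the retained assays tie them to reactivation. The group can adopt the shortcut with no further changes.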